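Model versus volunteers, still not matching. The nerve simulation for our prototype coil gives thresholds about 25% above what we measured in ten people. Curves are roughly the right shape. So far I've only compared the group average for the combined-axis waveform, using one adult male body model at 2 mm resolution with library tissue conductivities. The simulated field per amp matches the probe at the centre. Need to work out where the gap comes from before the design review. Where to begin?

I'd first suspect the single body model and its positioning, since a 25% gap is plausible between one anatomy and ten people.

Before rerunning anything, I'd check that both sides use the same amplitude convention, ramp definition and axis polarities. Then I'd plot individual thresholds against size and age, and compare reported sensation sites with the predicted hotspot. If the larger men match, anatomy is the likely explanation.

Next I'd compare each axis separately and shift the model 2 cm each way. One bad axis suggests position or winding geometry, so I'd probe the field near the hotspot, which a central measurement cannot validate. If this is an asymmetric head coil, I'd start with left-right, whose threshold can fall steeply with deeper insertion and younger age. A uniform offset points towards nerve diameter or conductivities, so I'd vary those, try 1 mm resolution and add a female model.

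If the gap survives, I'd base the review's limits on measured thresholds, provisional until confirmed in the scanner with imaged positions.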